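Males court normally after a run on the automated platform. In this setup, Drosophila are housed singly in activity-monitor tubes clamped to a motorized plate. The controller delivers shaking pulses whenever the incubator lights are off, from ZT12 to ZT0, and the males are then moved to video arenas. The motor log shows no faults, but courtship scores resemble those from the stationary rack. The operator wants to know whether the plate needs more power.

**Likely cause:** The platform may be working properly. Deprivation confined to the twelve dark hours usually spares morning courtship, so change the schedule before increasing the force.

**Remedy:** Uncouple the controller from the lights. Program ZT12-ZT4, ending four hours into the day, with pulses totaling 15 seconds per minute. This should suppress courtship strongly. If runs are limited to twelve hours, use ZT16-ZT4, which also lowers it. Begin recording about 30 minutes after the motor stops, alongside stationary controls.

**Verification:** Load a second plate and match its motor time using this formula:

Short-run seconds per minute = long-run seconds per minute × long window ÷ short window.

For ZT20-ZT4, this gives 15 × 16 ÷ 8 = 30. Keep the force and stop time identical. Substantially better courtship on this plate points to prolonged sleep loss as the cause of the deficit. Leave some males in their tubes to check for rebound sleep against the same hours before deprivation, and confirm that they still walk.

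**Limits:** These settings come from a narrow range of conditions. Confirm them on your own platform and strain.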